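When extra copies of a cloned kinase gene rescue sick yeast, and a tagged version does too, it's tempting to conclude that more kinase is enough. But the clone can carry a vector-derived tail, and the tag is another tail. The normal protein may rescue nothing, for reasons unknown. Two results can agree because both involve an altered molecule.

Let's take that into diagnostics.

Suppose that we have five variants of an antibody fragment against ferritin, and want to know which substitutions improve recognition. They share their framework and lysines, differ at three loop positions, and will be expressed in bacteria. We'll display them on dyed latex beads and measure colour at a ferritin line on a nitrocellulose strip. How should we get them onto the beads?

We want to learn about proteins, but will see them only with something added, and additions can make or break contacts. The fragment is our kinase, the bead linkage our tail, and the coloured line our rescue. The mechanisms needn't match, and neither need the direction: the yeast gains a function, while we risk losing one and blaming a useful substitution.

You might reach for EDC/sulfo-NHS, reasoning that the same lysines must react in the same way. On liposomes that assumption can fail completely. A few other substitutions can leave a capable binder without signal, probably by affecting its coupling efficiency or orientation. We should suspect this on latex too, without taking it as proven.

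So give every fragment the same Avi-tag, distant from its binding loops. Biotinylate with BirA, remove free biotin, and load equal molar amounts on one lot of streptavidin beads. Since that is still an attachment, confirm the key differences by biolayer interferometry with uncoupled fragments.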